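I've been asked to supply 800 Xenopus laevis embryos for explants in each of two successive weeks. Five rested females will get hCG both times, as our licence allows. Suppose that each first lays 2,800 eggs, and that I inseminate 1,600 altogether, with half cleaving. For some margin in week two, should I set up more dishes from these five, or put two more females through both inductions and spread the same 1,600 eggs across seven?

I'm returning to a source only days after drawing on it, and the two options insure against different things. Extra suppliers protect against running out. Processing extra material protects against a lower success rate per item. A source that holds far more than it releases needn't run short at all, though that is no guarantee of what its next release can do.

These ovaries contain oocytes at all stages, and one ovulation doesn't measurably limit the next. I can expect something like 14,000 eggs again, so supply isn't my constraint. Seven re-induced females would cushion one bad clutch, but wouldn't raise average cleavage. From 1,600 eggs I might get only 520 embryos, having used two more animals.

The rule for rested laevis re-induced at seven days is the same number of eggs, with about two-thirds of the previous cleavage proportion. I trust the first half more than the second, which is unexplained and may be pessimistic, but dishes are cheap.

So I'll stay with five females. I'll measure first-week cleavage on about 200 eggs from each, and if it is 50%, inseminate 800 / (0.65 × 0.5), or about 2,500 eggs, in week two. Clutches will stay separate, and I'll check cleavage early enough to fertilise more.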